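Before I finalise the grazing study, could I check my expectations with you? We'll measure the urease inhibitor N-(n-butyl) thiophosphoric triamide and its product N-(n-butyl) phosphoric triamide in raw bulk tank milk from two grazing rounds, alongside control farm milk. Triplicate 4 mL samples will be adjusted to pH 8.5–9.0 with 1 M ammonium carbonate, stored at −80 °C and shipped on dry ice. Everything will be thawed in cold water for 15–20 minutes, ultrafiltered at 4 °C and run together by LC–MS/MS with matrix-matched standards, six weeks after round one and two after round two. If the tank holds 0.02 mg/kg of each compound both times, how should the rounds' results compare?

Let's follow a molecule of the inhibitor out of the tank. It starts in chilled milk at about pH 6.7, where its main vulnerabilities are hydrolysis of its phosphorus–nitrogen bonds, which acid accelerates, and oxidation to the phosphoric triamide. We then bring it to pH 8.5–9.0, which protects both compounds from acid hydrolysis and buffers against souring. Provided we do that promptly in both rounds, their histories so far match.

Next it sits in the freezer, and here we should ask whether four extra weeks could make round one look cleaner. To lose even 20% in that interval, we would need a half-life of about three months at −80 °C. Freezing can concentrate solutes and shift pH, but the molecule passes through that stage once in either round. At storage temperature it is essentially immobilised, with microbial growth stopped and enzyme activity negligible. Dry ice holds it at practically the same temperature during shipping, so decay at that rate is implausible.

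Then we thaw it, and chemistry can resume. It spends 15–20 minutes in cold water and goes through the filter at 4 °C, still buffered. That gives little opportunity for loss, and both rounds share the exposure. Finally it reaches the ion source, where changes in milk composition between rounds could alter its signal. However, bulk milk from the same herd averages out much of the variation between cows, and we are using one run with matrix-matched standards, so we would expect only a modest difference.

We should therefore see the two rounds agree, at about 0.02 mg/kg of each compound, within ordinary analytical variation of roughly 10–20%. Unexposed control milk should show no quantifiable residue. The six-week versus two-week storage should produce no meaningful deficit in round one, and we can keep the schedule as planned.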